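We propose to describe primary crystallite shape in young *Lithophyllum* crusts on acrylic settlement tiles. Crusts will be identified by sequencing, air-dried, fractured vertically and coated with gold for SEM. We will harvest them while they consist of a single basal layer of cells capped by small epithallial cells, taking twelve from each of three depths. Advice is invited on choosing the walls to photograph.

Review: A few walls will represent each individual. That can mislead when appearance varies among tissues and the most plentiful tissue shows the character poorly. In thick *Lithophyllum*, convenient fields usually fall in the perithallus, which can look granular even when the hypothallus has regular rhomboids. Labs differ on this, so anyone with thick crusts should check by comparing the two.

That error needs a perithallus, however, and yours will not have formed one. The basal layer that makes up most of each crust is the hypothallus itself, the preferred tissue for this score.

Choose fields in the ordinary way, then, from cleanly broken, well-calcified walls in the main cell layer. Photograph the outermost wall layer face-on where filaments meet, confirm the shape in several cells, and record the scores as hypothallial.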